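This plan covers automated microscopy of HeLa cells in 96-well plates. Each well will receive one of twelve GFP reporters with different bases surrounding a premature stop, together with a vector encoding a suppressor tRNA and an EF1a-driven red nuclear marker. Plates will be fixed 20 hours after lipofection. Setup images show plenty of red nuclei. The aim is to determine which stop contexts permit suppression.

Move the red marker onto its own plasmid, and score green cells as a percentage of all intact cells, separately from intensity. Strong Pol II transcription on the same vector can depress Pol III tRNA activity, leaving severalfold fewer positive cells, potentially below 2% at fixation. Permissive contexts could then appear negative. Red nuclei and normally bright green cells cannot exclude this loss, and reversing the cassette is unlikely to prevent it. Generality across cells and promoters is uncertain, so first image tRNA-only, combined and split designs at equal copy numbers.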